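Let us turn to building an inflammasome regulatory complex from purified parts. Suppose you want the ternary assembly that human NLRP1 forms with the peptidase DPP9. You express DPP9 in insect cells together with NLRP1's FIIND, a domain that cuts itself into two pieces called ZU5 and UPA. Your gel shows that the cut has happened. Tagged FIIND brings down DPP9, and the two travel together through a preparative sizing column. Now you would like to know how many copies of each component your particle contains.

Begin by counting what the particle needs: DPP9, one complete FIIND, and another UPA whose N-terminus reaches into the active site. You must express that extra UPA separately. Cutting a peptide bond does not pull a fold apart, and cleaved FIIND is so stable that it melts near 70 °C. A cell frees UPA by degrading the N-terminal part of NLRP1, which you cannot count on with an isolated domain.

Why, then, did the purification look so good? FIIND binds DPP9 by itself, with rapid exchange and a Kd of roughly 2–4 µM. Occupancy is F/(Kd + F), where F is free FIIND. Let a column dilute F to 0.5 µM, and only about one site in seven stays filled. By the time you weigh the particle with SEC–MALS, you have essentially DPP9 dimer.

So use three viruses. The first encodes DPP9. The second encodes protease-cleavable GST–FIIND, residues 1064–1376, preferably with M1184V to keep it monomeric. The third, the crucial one, encodes SUMO fused straight onto UPA at residue 1213. The insect cells remove SUMO for you, revealing the native end.

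Capture the material through GST, take off the tag, and run gel filtration, leaving behind the void and oligomers. Then reinject the complex for SEC–MALS at 0.5–1 mg/ml. You should see a double peak, and each part needs its own fit.

Now add up the masses. The dimer contributes 200 kDa, FIIND 35, and UPA 18. A leading peak around 250–265 therefore suggests one loaded protomer. Two would give about 306, and none gives 190–200. Treat that count as an inference, since the peaks overlap and occupancy can change with concentration.

Finally, laboratories do not all agree on this behavior, and rodent proteins or full-length NLRP1 may differ. Always make a parallel preparation without SUMO–UPA, and see for yourself whether the heavier species disappears.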